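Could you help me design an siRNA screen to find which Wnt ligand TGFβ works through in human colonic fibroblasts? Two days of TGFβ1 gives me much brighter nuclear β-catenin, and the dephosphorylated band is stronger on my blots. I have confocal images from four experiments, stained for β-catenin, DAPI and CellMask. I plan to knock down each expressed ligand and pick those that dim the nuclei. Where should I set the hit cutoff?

Before choosing a cutoff, establish that there is Wnt activation to block. TGFβ can increase β-catenin everywhere in a fibroblast, including the nuclear and dephosphorylated pools, without turning on canonical transcription. Your screen could end up selecting for lower abundance alone.

Start with the images you have. Outline nuclei on DAPI and cells on CellMask, and take the cell minus its nucleus as cytoplasm. Using backgrounds from secondary-only cells, calculate for every cell:

Ratio = (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background).

Summarise each experiment and compare TGFβ with its paired vehicle, keeping both intensities in view. Then run APC knockdown against non-targeting siRNA to learn how far real activation moves your ratio.

If TGFβ raises both nuclear intensity and the ratio, build the screen on the ratio and set the cutoff from your control wells. If the ratio is flat or lower, you have accumulation without nuclear enrichment, and I would postpone the screen. Labs have reported mixed results with TGFβ, so check AXIN2 in your cells, with serum matched, before ordering siRNAs.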